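Dear colleague,

Eight weeks in a cold room, followed by life in a greenhouse, can leave wheat open to bunt, a fungus that the same line resists outdoors. The chilling probably undermines certain defences, so the indoor test condemns plants that would serve a farmer well.

Heartworm researchers have a comparable problem. Their dish-grown larvae look lively, but are probably fragile, and are immobilised by doses that larvae from animals tolerate. In both fields, the artificial version is the easier one to beat. Now to your proposal.

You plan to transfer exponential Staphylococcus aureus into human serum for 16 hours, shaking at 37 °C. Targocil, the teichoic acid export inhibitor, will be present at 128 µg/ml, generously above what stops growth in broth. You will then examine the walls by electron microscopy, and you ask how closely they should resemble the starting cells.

Your expectation of the drug travels from culture medium into a host fluid, and on that journey challenges often lose force. Broth cells are your indoor wheat and dish-grown larvae, though I claim no common mechanism. You could see altered walls and wrongly decide that teichoic acid had no part in the change.

Expect D-alanylated teichoic acid to remain above broth levels despite your dose. That is a particular, unexplained fact about targocil in serum. Inhibiting the first enzyme does prevent the rise, so add one culture with tarocin A1 at 64 µg/ml and another with tunicamycin at 128 µg/ml. Peptidoglycan can accumulate too, so pictures won't verify the block. Before imaging, check viability, then compare polymer and D-alanine with broth and serum-only controls, using equal cell numbers.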